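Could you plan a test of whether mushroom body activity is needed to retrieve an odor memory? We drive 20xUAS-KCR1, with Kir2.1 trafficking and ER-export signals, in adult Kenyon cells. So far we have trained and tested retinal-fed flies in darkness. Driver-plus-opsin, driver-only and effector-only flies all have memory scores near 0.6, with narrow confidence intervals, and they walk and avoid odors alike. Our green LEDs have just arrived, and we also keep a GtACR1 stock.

Go ahead with the line you have. Strong expression of an opsin with these signals sometimes disturbs behavior before activation. That is why the bistable anion channel Aion is best started at 5xUAS, and why an abnormal dark score calls for excluding stray light and then lowering expression. Your unlit flies already match both genetic controls, however, so the ordinary comparison of light with darkness is sound. The validated 20xUAS lines are also the right starting point for KCR1, for which 5xUAS is untested.

1. Rear all three genotypes with your existing retinal feeding and dark housing, matching age and temperature.

2. Measure the green light at the flies' position, and make it equal in both choice arms. Use a pilot to choose an intensity that does not heat the chamber or disturb the controls.

3. Train in darkness as before. Use reciprocal groups, swapping which odor is paired with reinforcement.

4. Randomly assign groups of each genotype to a lit or dark test. Illuminate only during the choice, so that learning is untouched.

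5. For each group, subtract the number choosing incorrectly from the number choosing correctly, and divide by the total. Average each reciprocal pair to obtain one replicate.

6. Calculate the dark score minus the lit score for each genotype. Test whether the drop is larger in driver-plus-opsin flies than in both controls, and report confidence intervals.

7. Check walking and odor responses in untrained flies under the same light, since either could affect the choice.

8. Benchmark against GtACR1 under the same driver. KCR1 sometimes silences incompletely, so a small effect alone would not show that the cells are dispensable.

A selective loss of memory performance in light, with movement and smell intact, supports a role for these cells in retrieval.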